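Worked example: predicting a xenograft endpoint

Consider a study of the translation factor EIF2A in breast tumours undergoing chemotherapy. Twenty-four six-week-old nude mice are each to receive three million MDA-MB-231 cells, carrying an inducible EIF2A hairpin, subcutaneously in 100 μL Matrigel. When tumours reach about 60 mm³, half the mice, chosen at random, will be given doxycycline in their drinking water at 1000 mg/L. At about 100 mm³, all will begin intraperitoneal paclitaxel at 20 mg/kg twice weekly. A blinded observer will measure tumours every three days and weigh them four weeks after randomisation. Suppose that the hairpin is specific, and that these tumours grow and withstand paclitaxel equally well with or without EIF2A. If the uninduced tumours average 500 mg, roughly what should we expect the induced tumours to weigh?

We have stipulated that losing EIF2A does nothing and that the hairpin is specific, so we need to ask what else separates the arms. Matrigel supports early growth, and paclitaxel, its vehicle and the injections all stress the mice, but both arms receive these. Only the doxycycline water differs.

Doxycycline does more than operate a promoter. It inhibits mitochondrial translation and matrix metalloproteinases, so it could slow growth or sensitise cells to paclitaxel. Let's size that up. A 20 to 25 g mouse drinking roughly 4 mL daily takes in about 4 mg, or 160 to 200 mg/kg. That sounds large, but in mice this route gives plasma levels of very roughly 1 µg/mL, much of it protein-bound. This is ample for the sensitive inducible switch and may cause some metabolic change, whereas substantial growth inhibition generally needs several to tens of µg/mL. Our tumours grow about eightfold, or three doublings, so halving their final weight would mean losing a third of their net growth rate. That is more than we would expect at this exposure in established subcutaneous tumours.

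Next we consider the water itself. Doxycycline is bitter and alters gut flora, so reduced drinking or feeding on top of chemotherapy could restrain growth. A large tumour effect would probably require sustained dehydration or weight loss, whereas 1 mg/mL is usually tolerated. Body weights and bottle volumes would reveal an exception. Starting paclitaxel at a set tumour size also keeps the initial burden comparable.

We should therefore expect the induced tumours to weigh roughly 500 mg, with at most a modest shortfall that would probably be lost in the scatter among twelve mice per arm. A control hairpin with doxycycline would help attribute any unexpected difference, but the prediction is essentially equal weights.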